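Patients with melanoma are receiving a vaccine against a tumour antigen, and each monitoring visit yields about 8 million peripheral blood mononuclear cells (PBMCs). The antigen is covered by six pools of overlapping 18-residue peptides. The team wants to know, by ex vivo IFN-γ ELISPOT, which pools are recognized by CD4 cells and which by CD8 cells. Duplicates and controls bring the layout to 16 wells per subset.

A spot forms where a T cell meets its peptide on a suitable HLA molecule. CD8 cells need class I, which they carry themselves, so they can probably present to one another. Even attached to selection beads, they give roughly as many spots as CD4-depleted PBMCs. Bead-bound CD4 cells may lose two thirds of their spots, perhaps for lack of accessory cells.

Now let each well represent 500,000 of N starting PBMCs. Halving the sample and depleting each half gives N/1,000,000 wells per subset, here eight. Capturing CD8 cells from the whole sample and keeping both fractions gives N/500,000, the required sixteen.

Therefore, separate once with anti-CD8 Dynabeads, resuspend each fraction in 1.6 ml, and plate 100 µl per well for 24 hours. The bound cells, with nothing added to present antigen, report CD8 responses. The unbound cells report CD4 responses.

Give CD8 wells 3.3 µg/ml of each 18-mer, since less can miss responses. Give CD4 wells 0.33 µg/ml, since the higher dose may cut counts threefold. Both CD4 penalties are thinly documented, so check fractions and doses in known responders.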